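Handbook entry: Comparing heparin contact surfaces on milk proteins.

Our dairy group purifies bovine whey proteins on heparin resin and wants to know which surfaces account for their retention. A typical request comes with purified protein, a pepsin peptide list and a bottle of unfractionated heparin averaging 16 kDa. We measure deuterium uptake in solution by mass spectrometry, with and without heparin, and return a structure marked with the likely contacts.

Reduced uptake records any shielding of backbone amides, including that caused by proteins crowding together on one long chain. Saturating with heparin, or even matching it mole for mole, can therefore protect everything and spoil peptide recovery.

1. **Begin with five proteins per chain.** Limiting heparin helps keep protection local. Prepare 2:1 and heparin-free samples for comparison.
2. **Convert by chain mass, since the ratio counts whole chains.** Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × ratio). At 5:1, 25 µM protein takes 0.08 mg/mL of our heparin.
3. **Verify binding in the labeling buffer.** Salt weakens it.
4. **Pilot every ratio in deuterium, including 30 seconds or less.** Protection may fade later, and unlabeled digests cannot show it.
5. **Keep the lowest dose giving a repeatable local footprint and good coverage.** Lower it if peptides vanish or everything is protected. Raise it gradually if nothing changes.
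6. **Test candidates by surface charge and mutagenesis.** Protection can be indirect, and incomplete binding can hide contacts.

Support for 5:1 is limited and mixed, so repeat the pilot for each new protein.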